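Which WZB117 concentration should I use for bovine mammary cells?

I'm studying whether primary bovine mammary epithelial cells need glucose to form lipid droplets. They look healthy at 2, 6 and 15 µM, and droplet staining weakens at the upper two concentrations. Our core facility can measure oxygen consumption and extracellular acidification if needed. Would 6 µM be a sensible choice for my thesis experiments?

Best answer: Respiration can fall at much lower inhibitor concentrations than those needed to halt glycolysis. For WZB117 in activated human CD4+ T cells, the respective figures are about 1 and 100 µM. Weaker staining in healthy-looking cells could thus reflect either pathway. The literature is mixed and those numbers may not transfer to cattle, so book the instrument.

Ask the core for glutamine-containing, glucose-free medium and baseline readings, followed by three injections. The first delivers vehicle or drug (1, 5, 12.5, 25, 50 or 100 µM, one per well). The second, 25 minutes later, brings glucose to 1 g/L. The third brings 2-deoxyglucose to 4.5 g/L and should undo the acidification.

Look first at the fraction of baseline oxygen consumption remaining just before glucose, divided by vehicle's fraction. A deficit there arises independently of glucose uptake. Then calculate glycolytic blockade as 1 − (treated acidification increase/vehicle increase).

Choose a concentration only if blockade is strong and respiration and viability resemble controls, including under your droplet assay conditions. There may be none, in which case remove glucose and add it back instead.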